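Why should what I recover resemble what I put in? Two things I've been reading suggest that it often won't.

Small lipid vesicles can be fused inside droplets in oil and then released. The product has a different lipid ratio from the recipe, because some lipids are preferentially lost, possibly into the oil. The proposed fix is to start with extra.

A membrane protein complex, labelled and partly digested, can sediment normally while a heavily labelled fragment stays near the top of the tube, perhaps loosened by detergent. Analysing only the main peak exaggerates the other fragments' shares. In each case a respectable product conceals a selective loss.

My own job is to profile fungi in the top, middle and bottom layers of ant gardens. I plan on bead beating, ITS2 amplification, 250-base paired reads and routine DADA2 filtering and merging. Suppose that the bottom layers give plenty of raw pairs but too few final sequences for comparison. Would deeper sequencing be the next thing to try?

Between raw pairs and final sequences lies a test of quality, and whatever tends to fail it will be underrepresented. The raw files are my starting lipid mix, the merged reads my main peak, and the rejects my stranded fragment. More sequencing would repeat the selection, and I might name a minor survivor as the bottom layer's chief fungus.

ITS2 quality is known to crash mid-read in certain genera, including Trichoderma and Meyerozyma, and routine processing can delete even a dominant one. I can't compensate by adjusting a recipe, but I can rescue the good part of each read.

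I'll apply Trimmomatic's SLIDINGWINDOW:5:20 to all layers before filtering, keeping pairs with both mates intact. After rerunning DADA2 with truncLen=0, I'll compare retention and genus counts between the two analyses. If long amplicons drop out for lack of overlap, I'll trim more gently.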